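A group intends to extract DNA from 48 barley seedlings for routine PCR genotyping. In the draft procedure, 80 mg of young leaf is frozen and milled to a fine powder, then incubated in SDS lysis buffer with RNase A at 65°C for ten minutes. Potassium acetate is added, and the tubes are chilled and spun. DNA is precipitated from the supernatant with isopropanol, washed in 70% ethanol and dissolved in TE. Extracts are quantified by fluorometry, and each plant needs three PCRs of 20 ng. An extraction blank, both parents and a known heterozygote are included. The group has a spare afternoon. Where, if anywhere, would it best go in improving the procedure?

Three PCRs at 20 ng require 60 ng of DNA per plant. An 80 mg sample of young barley leaf should yield micrograms, so even a disappointing recovery of one microgram would cover the need more than fifteen times. Longer lysis or a second precipitation would add DNA that nobody needs.

Does the chemistry suit this material? SDS extraction followed by potassium acetate was devised for ordinary plant tissue, including cereal leaves. It relies on thorough cell breakage and on manageable amounts of phenolics and polysaccharides, with much of the protein and debris coming down alongside the insoluble potassium detergent salt. It struggles with woody, mucilaginous or very starchy samples. Young barley leaf is none of these, and fine frozen milling makes ten minutes of lysis reasonable.

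Could the RNase work incompletely in warm detergent? It might, and leftover RNA would inflate an absorbance reading. These extracts are measured by fluorometry, however, where the usual dyes are selective for double-stranded DNA. Some residual RNA should affect neither the template estimate nor routine PCR appreciably.

What about inhibitors? Potassium precipitation removes most of the SDS, and the ethanol wash removes residual salt. The EDTA in TE can bind magnesium, but a microliter or two of extract contributes far too little to matter in an ordinary reaction. Barley's large genome is no obstacle either, since 20 ng still contains several thousand copies of a single-copy locus.

That leaves incorrect genotype calls. The blank reveals reagent contamination, the parents show what each allele looks like, and the known heterozygote tests whether both amplify together. An occasional failed reaction can be repeated from the surplus extract, so a pilot would mostly duplicate what the real run will show.

Nothing in the procedure calls for the spare afternoon. The group should go ahead and extract the 48 seedlings as drafted.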